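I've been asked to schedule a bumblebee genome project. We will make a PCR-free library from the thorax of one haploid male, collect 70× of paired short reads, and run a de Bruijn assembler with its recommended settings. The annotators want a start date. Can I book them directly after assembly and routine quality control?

Annotation would inherit whatever this single run produces, so I should think about whether the reads contain rival versions of the same sequence. When they do, an assembler probably writes some versions out separately. In heterozygous diploids, a slight change of settings can yield a shattered assembly about half again too long, with real sequence missing and thousands of unsupported gene predictions. For a diploid worker, I might reserve time to try neighbouring settings and compare mapped depth and heterozygosity with expectations.

But splitting alleles requires two alleles, and all our DNA will come from one haploid animal. He has a single version of each locus, and there is no pooling to introduce another. Repeats will still break contigs, as ordinary quality control will show. I'll book the annotators to follow directly, with no extra stage for allelic expansion.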